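How far can a trusted rule travel? Materials scientists infer which crystals poly(lactic acid) contains from the temperature at which they grew. Add the softener polyethylene glycol, however, and ordered crystals form where disordered ones are expected. The wrong reference value then turns 30% crystallinity into about 39%.

Chemists who build molecular shuttles watch an NMR signal shift in a known direction as a ring slides along a thread. Attach a porphyrin by a flexible link, and successful sliding shifts it the opposite way, probably because of folding. In both fields, the rule paints an unfamiliar sample in the likeness of familiar ones.

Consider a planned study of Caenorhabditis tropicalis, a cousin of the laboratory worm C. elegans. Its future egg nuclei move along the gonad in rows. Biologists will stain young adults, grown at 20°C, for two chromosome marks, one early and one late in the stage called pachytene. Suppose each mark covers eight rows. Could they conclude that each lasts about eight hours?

That inference applies one borrowed exchange rate in two different places, and so makes them look alike whether they are or not. The counterpart of the pure polymer and the plain shuttle is C. elegans' famous row per hour, an average taken from the start of meiosis onward. If the cousin's nuclei lose speed along the way, the late mark's lifetime would be understated and a real difference erased.

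In C. elegans they do lose speed, going from about 1.2 rows per hour in early pachytene to 0.8 in the middle and 0.57 near the end. Eight rows mean roughly seven hours early, but fourteen late. Whether tropicalis does the same needs testing. The biologists should tag a histone with Dendra2, which turns red under violet light, convert a three-row stripe in each region, and locate it several hours later in at least five gonads per region. Each mark's eight rows should then be divided by its own region's speed.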